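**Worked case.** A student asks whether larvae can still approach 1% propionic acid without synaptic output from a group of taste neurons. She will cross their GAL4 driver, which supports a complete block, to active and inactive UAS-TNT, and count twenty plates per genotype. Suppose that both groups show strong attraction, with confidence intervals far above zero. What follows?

The groups descend from different effector stocks, and any handicap peculiar to one stock can be mistaken for the result of the manipulation. Indeed, active UAS-TNT can apparently depress attraction with no driver present. A claim that neurons are required therefore needs a dose at which driverless active larvae respond normally, and a deficit relative to both them and the inactive control.

For that bias to mislead, however, the conclusion must rest on lost attraction. Hers rests on attraction that survives. The strain may be costing these larvae something, but that cannot explain why they still gather at the odor.

The two crosses suffice. She should report both preference indices with their intervals, and conclude that larvae can approach this concentration without those neurons' synaptic output.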